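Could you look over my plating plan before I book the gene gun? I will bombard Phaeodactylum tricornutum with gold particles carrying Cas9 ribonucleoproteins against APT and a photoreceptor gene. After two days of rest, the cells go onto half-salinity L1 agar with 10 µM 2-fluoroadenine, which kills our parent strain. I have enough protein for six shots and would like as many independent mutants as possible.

Add 5 µg/ml adenine to that agar, keeping 2-fluoroadenine at 10 µM. Drug-only plates look sufficient, since APT knockouts cannot salvage adenine and it harms wild-type cells. Even so, supplemented plates recover substantially more knockouts and still suppress unedited cells. The mechanism is unknown.

Direct evidence is limited and comes from electroporation, so check the gain after bombardment. Divide one shot equally between drug plates with and without adenine, and compare confirmed mutants per cell plated. A guide-free shot should give no colonies on either medium.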